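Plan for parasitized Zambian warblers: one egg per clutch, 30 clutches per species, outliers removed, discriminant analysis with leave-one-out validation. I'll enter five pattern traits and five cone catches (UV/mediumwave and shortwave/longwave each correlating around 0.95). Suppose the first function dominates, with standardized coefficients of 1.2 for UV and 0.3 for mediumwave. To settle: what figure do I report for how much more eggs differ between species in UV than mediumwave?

A bird inspecting an egg receives UV and mediumwave signals together. With a correlation near 0.95, an egg that stimulates one channel strongly largely predicts the response of the other. The shell's reflectance should change little during brief handling, so the difficulty lies in how the analysis divides this shared information.

Standardized coefficients describe each variable's weight given all the others. They do not measure how much species differ in that variable. This correlation alone inflates coefficient variance roughly tenfold, so another sample of clutches could substantially change or even reverse the weights. Taking 0.95 as the within-species correlation and considering only this pair, the separation along the function is proportional to 1.2 + 0.95 × 0.3 for UV and 0.3 + 0.95 × 1.2 for mediumwave. These are about 1.49 and 1.44, or nearly equal, although the other eight variables would alter the figures.

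Collinearity is much less threatening to classification. Correlated variables can exchange weights while leaving scores almost unchanged, and leave-one-out validation with 30 independent clutches per species should expose serious overfitting.

No figure for how much more eggs differ in UV can be reported from these coefficients, and fourfold would be misleading. The species probably differ to a similar degree in both channels. Report each channel's species means and its own effect size, such as the proportion of variance explained by species, with a bootstrap interval for their comparison. Structure coefficients can describe the function, which is best interpreted as reflecting a shared UV and mediumwave colour axis.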